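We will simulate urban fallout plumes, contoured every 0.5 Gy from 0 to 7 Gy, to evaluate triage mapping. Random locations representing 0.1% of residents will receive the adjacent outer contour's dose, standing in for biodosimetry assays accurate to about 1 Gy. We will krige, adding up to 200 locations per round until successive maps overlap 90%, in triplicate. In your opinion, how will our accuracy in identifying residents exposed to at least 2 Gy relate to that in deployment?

Kriging estimates dose from nearby measurements, so its boundaries depend on their density and quality. Your contour assignment rounds down by less than 0.5 Gy but never puts a sample on the wrong side of 2 Gy. Real assays will, because a 1 Gy error is half that threshold. Could averaging absorb this? Reducing it to 0.25 Gy takes roughly sixteen independent neighbours, representing about 16,000 residents at your initial density. Added rounds help, but 90% overlap measures stability rather than correctness.

Your accuracy will therefore probably overstate that in deployment, especially near the boundary, and understate the sampling needed. Rerun with 0.5 and 1 Gy random errors, scoring residents against the true plume.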